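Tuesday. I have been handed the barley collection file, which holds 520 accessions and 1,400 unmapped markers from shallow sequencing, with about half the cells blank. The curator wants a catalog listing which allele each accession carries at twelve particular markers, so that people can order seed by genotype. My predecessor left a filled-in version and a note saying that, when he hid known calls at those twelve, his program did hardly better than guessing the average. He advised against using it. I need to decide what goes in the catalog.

Sparse marker data can hold a little information about kinship at each of many loci, and a trait prediction adds all those pieces together. That is why an imputer such as random forest can score near zero on hidden calls and still predict yield better than marker means, particularly when gaps are plentiful. If I were ranking these accessions for a trait, I would compare imputers on identical cross-validation folds before discarding any.

But what will this file be used for? Someone will look up one accession at one marker and order seed on the strength of that cell. Nothing gets summed across loci. Recovery of individual genotypes is exactly what matters, and hiding known calls measures it. My predecessor used the right test and drew the right conclusion.

So my plan is the ordinary one.

1. I will go back to the unfilled file and extract the twelve markers with their read counts, so that no guess can pass as an observation.
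2. I will document his check by hiding a random subset of known calls, rerunning his program on the full matrix, and calculating R² = 1 − sum((true − imputed)²)/sum((true − mean)²) for each of the twelve. Several different masks will keep one lucky draw from misleading me.
3. Scores near zero, as he described, mean that the filled values say little more about a seed packet than allele frequency does. Those values stay out.
4. I will list the observed calls that pass our usual quality checks and mark everything else as unknown.
5. I will send the curator a list of the unknowns for direct genotyping. With only twelve loci, targeted assays should be manageable.

The first edition will have plenty of blanks, and we can replace them as the assays come back.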